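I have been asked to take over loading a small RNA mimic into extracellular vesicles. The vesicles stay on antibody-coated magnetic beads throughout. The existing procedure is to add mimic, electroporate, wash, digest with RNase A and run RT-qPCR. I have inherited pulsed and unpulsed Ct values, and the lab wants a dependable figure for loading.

What catches my eye is that the mimic meets unblocked beads. It will adsorb, and some of that duplex will outlast washing and RNase A. With loading L and background B, my pulsed-to-unpulsed ratio is about (L + B)/B, which could sit near one despite real uptake. More enzyme would achieve little, and more washing would cost vesicles. I need to block first.

I will resuspend the washed vesicle-beads in half the final volume of electroporation buffer, add poly(A) RNA to 25 µg/mL and wait 5 minutes at room temperature. It can stay in for stem-loop TaqMan detection, though a poly(A)-tailing assay would need checking. Only then will I add the remaining buffer and mimic to 10 ng/µL.

Next I will compare 0, 1 and 3 kV/cm, expecting the most loading at 3, which is 600 V across 0.2 cm. I will keep pulses short and check plain buffer for arcing. Samples go promptly into 5 mM EDTA and onto ice for 45 minutes. They then get one magnetic wash with 200 µg/mL RNase A in Tris-EDTA and 20 minutes rotating in fresh solution at room temperature.

Three days at −20 °C in that solution can cut background further, but I could lose about half my U6 reference, so I will try it on split samples.

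For identically blocked and stored tubes, I will calculate E_cargo^ΔCt_cargo / E_U6^ΔCt_U6, with E the per-cycle amplification factor and ΔCt unpulsed minus pulsed.

These values rest on a single system, so I want to see blocking lower my unpulsed signal and enrichment rise with field. I will include vesicle-free beads normalised to a spike-in, remembering that they overstate adsorption. Because pulsing can make resistant aggregates, I will also check that detergent plus nuclease removes the signal.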